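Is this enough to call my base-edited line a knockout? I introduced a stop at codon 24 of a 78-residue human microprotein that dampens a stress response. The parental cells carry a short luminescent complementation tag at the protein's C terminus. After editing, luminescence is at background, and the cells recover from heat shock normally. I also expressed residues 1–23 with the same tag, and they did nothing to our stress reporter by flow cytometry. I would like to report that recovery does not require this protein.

Best answer: Not yet, because neither test examines what your edited cells make. Translation stops before the luminescent tag, so the 23-residue product is invisible. Your fragment construct carries a tag that adds a large fraction of its length and could inactivate a fully working peptide. Evidence for this is limited and its frequency is unknown, so check directly.

List the possible products, including any from downstream in-frame starts, and make a line that produces none of them. Deleting the coding sequence works if overlapping genes are spared. A stop at codon 2 preserves the transcript better, provided nothing initiates downstream.

Measure normalized reporter signal in wild type, your edited line and this null, alongside a mock-edited control. Calculate (null − mutant)/(null − wild type). A value near zero supports loss of that activity, while one or thereabouts means your edit retains it. Believe the tagged fragment only if an untagged version behaves the same way.

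Then heat-shock the null. If it recovers normally, the protein is dispensable under those conditions. If only the null struggles, test rescue with untagged residues 1–23.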